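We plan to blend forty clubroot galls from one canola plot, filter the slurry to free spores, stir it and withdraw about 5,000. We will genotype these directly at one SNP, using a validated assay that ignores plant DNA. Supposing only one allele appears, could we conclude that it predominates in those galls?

Root DNA is the obvious worry, but your assay doesn't see it.

You are letting a tiny sample speak for a population. That can fail when its members were packaged together, since they may all descend from very few founders. An isolate raised from the thousands of spores in one intact host cell is usually nearly pure, probably because one genotype dominates the cell, and it can't represent a plot.

That narrowing requires the package to be the thing you sample. Your blending breaks the cells open and mixes their contents first, so you are drawing spores from across the whole pool. Any common allele will be well represented among 5,000. Genotype the aliquot as planned, and if one allele appears, report it as predominant in the pooled galls.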